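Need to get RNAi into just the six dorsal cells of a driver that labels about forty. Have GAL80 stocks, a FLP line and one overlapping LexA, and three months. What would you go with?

I'd use the LexA to flip out GAL80, provided its overlap with your driver is just those six cells. You need your GAL4, the LexA, LexAop-FLP, tub-FRT-GAL80-FRT and UAS-RNAi in one fly. GAL80 then blocks expression everywhere except where LexA has been active.

Order missing stocks today, especially if your FLP is heat-shock driven or your GAL80 lacks FRT sites. Check that the LexA uses p65 or VP16, since GAL80 represses LexA::GAD.

Spend the first month checking the overlap while building two parental stocks. Then test the intersection with UAS-GFP in about ten brains and nerve cords, because early LexA expression can permanently add cells. That leaves roughly a month for experiments. Allow five to seven days of adult knockdown for GAL80 and the target protein to decay, and include a no-FLP control and a second hairpin.

There are three good alternatives:

- If the LexA covers the unwanted cells and spares your six, LexAop-GAL80 is simpler.
- If one of your GAL80 stocks removes most of the other 34, use that, or add it to trim an imperfect intersection. Check with UAS-GFP and a counterstain which cells it really removes, since whole groups can escape even when they express the gene whose promoter drives GAL80.
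- If the overlap is too broad, use heat-shock FLP with the same cassette and score each animal's labeled cells afterward. This suits cellular phenotypes better than behavior.

I'd only try split-GAL4 if suitable halves already exist.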